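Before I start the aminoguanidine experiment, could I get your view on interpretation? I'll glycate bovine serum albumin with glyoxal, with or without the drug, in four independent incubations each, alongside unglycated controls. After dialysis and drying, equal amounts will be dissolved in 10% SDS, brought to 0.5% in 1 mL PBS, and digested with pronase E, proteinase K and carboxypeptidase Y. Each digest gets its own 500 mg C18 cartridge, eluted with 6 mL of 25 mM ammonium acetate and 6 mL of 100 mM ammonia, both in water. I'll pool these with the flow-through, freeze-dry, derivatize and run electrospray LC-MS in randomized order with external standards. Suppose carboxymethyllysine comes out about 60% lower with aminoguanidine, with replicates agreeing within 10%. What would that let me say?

Your signal reflects how much carboxymethyllysine (CML) is released, recovered, derivatized and ionized. External standards don't correct for sample losses or matrix effects, so the question is whether an inactive drug could still leave you with only 40% of the signal. That would take a consistent 2.5-fold bias between the groups.

SDS is one candidate, since it can suppress electrospray and alter retention on C18. But each digest contains 5 mg on 500 mg of sorbent, a load of about 1%, and purely aqueous eluents should leave it bound while polar CML passes into your pool. Any leakage or ion pairing should also be similar across groups, because each sample has the same SDS load and a fresh cartridge. Dialysis removes free drug and glyoxal, leaving mostly the same albumin digest in both. Lysine and arginine derivatives will differ somewhat, but one would have to coelute with CML and dominate its ionization to explain this much, which is unlikely.

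Incomplete digestion is the other candidate, because glyoxal modifies and cross-links albumin, making it harder to hydrolyse. That would hide more CML in the more heavily glycated, drug-free samples, so it would tend to shrink the apparent inhibition. If aminoguanidine did nothing, both glycated groups should digest alike and give similar signals, above the unglycated controls that reveal background from albumin and the enzymes.

You could therefore say that aminoguanidine reduced the formation of albumin-bound CML under these conditions, by about 60% as measured after enzymatic release. Subtract the unglycated background if you want the inhibition of newly formed CML. Absolute amounts will be less certain than this relative difference. The result fits aminoguanidine's known trapping of glyoxal, although it doesn't by itself establish the mechanism or an effect in vivo.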